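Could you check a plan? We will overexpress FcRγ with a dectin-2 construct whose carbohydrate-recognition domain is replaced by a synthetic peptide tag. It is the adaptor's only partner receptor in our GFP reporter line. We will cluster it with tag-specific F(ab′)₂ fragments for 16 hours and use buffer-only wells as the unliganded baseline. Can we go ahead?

The usual concern with antibody stimulation is binding to Fc receptors, but your fragments have no Fc region.

What caught my eye was an amplified receptor surrounded by possible natural ligands. When a culture provides its own stimulus, the blank rises and the deliberate treatment looks smaller. With intact dectin-2, extra FcRγ probably makes the culture's high-mannose glycans an effective stimulus, and the brighter cells can discriminate doses less well. That is when two days in mannose versus galactose is informative.

For this to happen, though, something coupled to the adaptor must bind sugar. You have removed the domain that does so, and there is no other partner to take over. Free mannose would have nothing to compete for. Go ahead with the 16-hour stimulation, and use the buffer wells as your unliganded baseline.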